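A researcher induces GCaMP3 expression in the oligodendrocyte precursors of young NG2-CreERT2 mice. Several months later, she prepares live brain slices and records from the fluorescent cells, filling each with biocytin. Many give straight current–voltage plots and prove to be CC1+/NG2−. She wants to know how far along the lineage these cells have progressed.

**1. How does a cell end up in this dataset?**

It inherits the activated reporter from a precursor and remains bright enough to attract the pipette. GCaMP3 fluorescence declines with maturation, so myelinating cells tend to be passed over, even in adults.

**2. What stage is most likely, and why is "mature" unjustified?**

They are probably differentiating, premyelinating oligodendrocytes without myelin basic protein (MBP). Such cells already have straight plots and CC1+/NG2− staining, and they can make up nearly all the visible oligodendrocytes. She should report that stage as putative and explain how she chose the cells.

**3. How can she test the assignment?**

She should stain for MBP and follow filled branches through confocal sections about 0.3 µm apart. Continuity with MBP+ sheaths establishes myelination, whereas a negative counts only if nearby myelin stains at the same depth. Since the dimming has been described only qualitatively, in one reporter system, she should also look for myelinating cells that emerge only after anti-GFP amplification.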